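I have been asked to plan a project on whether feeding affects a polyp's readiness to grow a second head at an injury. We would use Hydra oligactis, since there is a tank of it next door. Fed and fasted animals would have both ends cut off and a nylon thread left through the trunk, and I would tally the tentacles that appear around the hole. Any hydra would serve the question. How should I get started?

Before varying food, I need an animal that gives me something to count. The known warning comes from Hydra vulgaris, where this operation produces ectopic oral structures in Basel and 105 but not in AEP. If strains of one species differ that sharply, I should try our oligactis beside Basel before building a feeding schedule around it. Otherwise, zeros in both groups could look like evidence that diet makes no difference.

A quick Wnt assay will not do, since even AEP induces those genes when impaled.

I will take the head and foot off about 30 normally fed animals of each kind and immediately put 0.3 mm fishing line crosswise through the mid-column. Intact animals, also impaled, will be my negative controls. After 12 hours I will pull the lines and discard any animals that healed around them. On day four I will count ectopic tentacles.

If oligactis responds, I keep it. If both fail, I review my technique and culture conditions. If Basel alone responds, the feeding project goes ahead in Basel.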